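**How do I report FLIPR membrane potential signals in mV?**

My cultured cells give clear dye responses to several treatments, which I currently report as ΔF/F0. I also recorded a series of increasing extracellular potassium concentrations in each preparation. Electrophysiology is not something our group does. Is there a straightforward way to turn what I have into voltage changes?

Yes, provided potassium controls the potential during your series. A Nernst fit can then land within about 10% of voltage clamp, though that figure has little direct testing behind it.

Subtract background and normalise each plateau to the baseline in 4–5 mM K⁺. Using only concentrations above 10 mM, fit ln(F/F0) = a + b × ln(K/Kr), where Kr is baseline K⁺. If the plot is straight, the dye's apparent charge is −b, and at 22°C each treatment gives ΔV = (25.4 mV/b) × ln(1 + ΔF/F0).

The crucial part is comparing that charge with −0.7, the benchmark for blue dye in single cells at room temperature.

- A magnitude of 1 or more suggests your millivolts are too small. This can happen when people put literature permeabilities into the Goldman equation and compress the voltage axis.
- A magnitude well under 0.6 may mean your millivolts are at least double the truth. Many lines, HEK included, can depolarise far less than Nernst predicts. Have someone record voltage and fluorescence together before you rely on such a curve.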